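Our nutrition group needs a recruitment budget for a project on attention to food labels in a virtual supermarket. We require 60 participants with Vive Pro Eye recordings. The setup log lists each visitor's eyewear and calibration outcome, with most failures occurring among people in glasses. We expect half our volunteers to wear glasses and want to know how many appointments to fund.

Dividing 60 by the logged pass rate wrongly treats every failure as permanent. Calibration needs infrared light to reach the eye. Glasses can fold the rubber flaps across the illuminators unnoticed, and condensation blurs the eye's image. Thus:

P(pass) = P(clear path) × P(pass given a clear path).

You control the first factor, so prewarm the headset and fit it with the flaps folded down. Because the gain is unquantified, remeasure the pass rates, g with glasses and u without. Then fund 60/(0.5g + 0.5u) appointments, adding a margin for failed validation because glasses still degrade accuracy and precision.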